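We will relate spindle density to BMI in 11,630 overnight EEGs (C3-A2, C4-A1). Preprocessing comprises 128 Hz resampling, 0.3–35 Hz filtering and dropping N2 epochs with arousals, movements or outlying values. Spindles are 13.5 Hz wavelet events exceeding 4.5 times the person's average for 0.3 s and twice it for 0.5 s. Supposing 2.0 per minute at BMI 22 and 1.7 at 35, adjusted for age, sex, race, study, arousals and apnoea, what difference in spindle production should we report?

Your detector counts events relative to each person's own background, so anything that raises that background with BMI will look like spindle loss. The step I would examine first is the reference electrode. A1 and A2 are treated as silent, but they pick up the heartbeat, and a derivation crossing the head records it well. This pickup tends to be greater in heavy people with short, thick necks.

None of the later steps removes it. The QRS complex has substantial energy around 13.5 Hz, which survives both resampling and the 0.3–35 Hz filter. Epoch rejection catches unusual stretches, whereas the heartbeat is in every epoch. The wavelet then turns each beat into a brief burst of sigma power, usually too short to count as a spindle but included in the average. Both thresholds rise, and weaker real spindles are missed. Adjusting for apnoea and arousals does not correct this.

The artefact need not be large. Your difference is 15%, and many spindles lie just above threshold, so as a rough estimate a 10–20% rise in background could account for all of it. Spikes of several microvolts recurring every second could plausibly do that against the low sigma activity between spindles. A large sample would simply estimate the bias precisely.

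I would not report the 0.3 per minute as a difference in production. It is a difference in detected events, and I expect it to shrink substantially, possibly to nothing, after cardiac correction. Use the ECG channel to locate R peaks, subtract each person's heartbeat-locked template from each EEG channel, recompute the thresholds and detect again. Check whether sigma-band ECG–EEG coherence rises with BMI beforehand and falls after cleaning, then refit the model. Only the association that survives is a candidate for a real difference in spindle production.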